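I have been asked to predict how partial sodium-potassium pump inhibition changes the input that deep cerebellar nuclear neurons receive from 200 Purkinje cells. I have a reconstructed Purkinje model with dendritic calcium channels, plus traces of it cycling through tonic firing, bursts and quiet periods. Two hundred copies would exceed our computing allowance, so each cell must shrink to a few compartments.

These traces arise from two spike generators held apart: the soma fires tonically until dendritic calcium spikes escape potassium restraint and drive bursts. Merging branches shortens that separation, even with area corrected. My untreated cells could lose tonic firing and already look partly inhibited, spoiling the prediction. Extra dendritic load is unlikely to help.

I will keep the soma, merge the tree into three cylinders, and connect them through one thin, active cylinder, initially 400 µm by 3 µm. Dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities get multiplied by C, the original dendritic area over the reduced area. Potassium accumulation gets refitted, starting from its coefficient divided by C.

The connector's length matters most. I will tune it at our axial resistivity, updating C, until all three phases match. Immediate bursting calls for more length. Missing bursts, which shortening can cause in pyramidal models, call for searching both ways.

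Support for this is qualitative, so I will compare pump block and synaptic responses with the original before building the network.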